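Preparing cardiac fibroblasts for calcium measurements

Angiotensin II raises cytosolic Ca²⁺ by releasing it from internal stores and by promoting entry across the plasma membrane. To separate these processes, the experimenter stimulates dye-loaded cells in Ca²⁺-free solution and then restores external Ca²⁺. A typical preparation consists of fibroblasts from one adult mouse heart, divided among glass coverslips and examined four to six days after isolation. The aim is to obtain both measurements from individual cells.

Although widely spaced cells are convenient to outline, they acquire myofibroblast features over this period. Release weakens, and entry may become undetectable. Local density should therefore exceed roughly 300 cells/mm². For N attached cells in a spot of diameter d, density is 4N/(πd²), so a small wetted area makes a modest yield sufficient.

Culture the non-myocyte fraction in a flask with 10% serum for 24 hours, removing unattached material after the first two. Harvest the cells and deposit 10,000 in 10 µL on each dry coverslip. The drop should span at most 6 mm, which gives about 350 cells/mm² if all attach. Keep it humidified for one to two hours before gently adding 1–2 mL of medium. Substitute 0.01% bovine serum albumin for serum for at least the final 24 hours. Record from small intracellular regions in the patch's interior.

The target is provisional and can be checked with a density series. Stain a parallel coverslip for α-smooth muscle actin, since TGF-β can activate even crowded cultures.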